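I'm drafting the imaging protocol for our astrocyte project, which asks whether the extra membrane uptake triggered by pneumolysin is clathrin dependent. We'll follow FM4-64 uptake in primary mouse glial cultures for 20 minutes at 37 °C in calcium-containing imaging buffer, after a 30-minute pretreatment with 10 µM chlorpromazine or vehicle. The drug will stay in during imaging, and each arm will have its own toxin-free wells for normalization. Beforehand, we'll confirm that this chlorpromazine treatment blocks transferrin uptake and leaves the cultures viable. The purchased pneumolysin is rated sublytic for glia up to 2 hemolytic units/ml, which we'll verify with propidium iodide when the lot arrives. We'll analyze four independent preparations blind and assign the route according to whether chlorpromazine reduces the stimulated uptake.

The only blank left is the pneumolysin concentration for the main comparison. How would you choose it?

The rating of 2 hemolytic units/ml describes glia with their membrane repair intact, and half of your cultures may not be in that state. Once pneumolysin binds cholesterol and forms pores, cells survive by shedding the damaged membrane or taking it inside. Chlorpromazine inhibits endocytosis, but it also enters the bilayer, antagonizes calmodulin and accumulates in lysosomes, where it can impair enzymes involved in repair. Pores could therefore persist longer in treated cells, making an otherwise sublytic dose lytic. I think that is a real risk, though I can't predict the size of the shift.

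It matters because FM4-64 reports endocytosis only while the plasma membrane keeps it out of the cytoplasm. In a leaky cell, it can reach internal membranes and stain them brightly. That could conceal real inhibition and make uptake look clathrin independent. Alternatively, damaged cells could detach or stop trafficking, giving a reduction that looks like clathrin dependence.

Your design already covers several other problems. Calcium in the buffer supports repair, keeping the drug present prevents recovery from the block, and transferrin confirms that the block works. The toxin-free wells account for chlorpromazine's effects on baseline dye uptake. However, your viability check tests the drug alone, and your propidium iodide check tests the toxin alone. Both could pass while the combination damages the cells.

I would leave the number blank until the lot arrives, then expand your planned propidium iodide check into a twofold series from 2 down to about 0.125 units/ml, with both chlorpromazine and vehicle. Use the full pretreatment and the same buffer, temperature and 20-minute exposure, and measure FM4-64 uptake in sister vehicle wells, since the two dyes overlap spectrally. Keep cell density and well volume the same as in the main experiment, because they determine how much toxin each cell receives.

Then use, in both arms, the highest concentration that leaves propidium iodide entry at toxin-free levels in the presence of chlorpromazine while still clearly stimulating uptake in vehicle. If no concentration meets both conditions, chlorpromazine cannot assign the route in this assay.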